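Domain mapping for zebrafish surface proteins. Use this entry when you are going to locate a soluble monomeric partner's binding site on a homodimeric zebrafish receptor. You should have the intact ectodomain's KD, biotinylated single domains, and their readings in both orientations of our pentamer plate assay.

1. Take plate-negative domains to surface plasmon resonance before building dimers or proposing a multi-domain site. Such fragments of homodimers can retain near-intact affinity on a chip.
2. Immobilise domains, intact ectodomain and tag-only reference separately at equal molar loading, so that responses are comparable.
3. Inject freshly gel-filtered partner at 0.1 to 10 times the intact KD, to approach saturation.
4. Fit reference-subtracted plateaus against concentration C with R = Rmax × C / (KD + C), to compare affinities.
5. Assign the site to the smallest fragment that roughly matches the intact affinity.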